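A water microbiologist naturally assumes that Legionella pneumophila needs cysteine and clumps antibody-coated latex beads. Some environmental isolates, for reasons unknown, do neither. Both tests reject them, although species-specific PCR shows what they are.

A modeller may likewise trust FTMap's usual cutoff, which calls a pocket druggable when enough simulated probes gather there. Set on soluble proteins, it rejects many real pockets in G protein-coupled receptors, probably in part because other sites draw probes away.

In both fields, a description of the familiar case has hardened into a condition of acceptance.

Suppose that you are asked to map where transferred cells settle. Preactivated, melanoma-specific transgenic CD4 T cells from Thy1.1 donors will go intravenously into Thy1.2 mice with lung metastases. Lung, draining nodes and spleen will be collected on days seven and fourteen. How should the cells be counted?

Counting needs an acceptance rule, and one drawn from familiar cases loses most wherever unfamiliar ones gather. CD4 staining corresponds to the latex test or probe cutoff, and Thy1.1 to the independent PCR. Donors lacking CD4 are commoner in lung than in nodes, so requiring it would understate the lung's share.

These cells can be numerous within a week. They are more cytotoxic and less often co-produce cytokines, so omitting them distorts function as well. Unlike a low-scoring pocket, they give no signal to rescue, and admitting dim events will not recover them.

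1. Prepare every tissue without CD4 enrichment.
2. Count live Thy1.1-positive singlets, with tumour-bearing mice given no cells as the background.
3. Divide unstimulated donors by CD4, separately for each tissue and day.
4. Tabulate totals and both subsets.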